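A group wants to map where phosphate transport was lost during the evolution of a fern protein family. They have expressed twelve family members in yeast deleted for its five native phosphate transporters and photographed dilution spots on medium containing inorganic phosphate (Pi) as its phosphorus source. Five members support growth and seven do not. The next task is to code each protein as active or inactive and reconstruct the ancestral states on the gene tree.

The reconstruction inherits every coding error, so begin with how a spot forms.

Let U be the phosphorus supplied by the candidate, B the background supply, and T the supply needed for visible growth within the incubation. As a simplification, a spot appears when B + U exceeds T.

On Pi alone, this mutant has very little B. Both U = 0 and a small positive U then give a blank spot. Coding both as inactive could put false losses on the tree.

To separate them, raise B through a route that does not need the missing transporters. Glycerol-3-phosphate (G3P), an organic phosphorus source, does this. The empty vector now grows on B, the candidate grows on B + U, and a small U can show as a difference. Since U requires Pi, that difference should disappear when Pi is omitted. The procedure follows from this.

1. Prepare selective, phosphate-free medium with ammonium sulfate, 2% glucose and 1.5% agarose at pH 5.8. Use a glucose-active promoter and exclude galactose.
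2. Add 0, 0.1, 1 or 10 mM KH₂PO₄, balancing potassium with KCl. Pour each with and without 1 mM G3P, added filter-sterilized after cooling.
3. Grow cells with 1 mM G3P to OD₆₀₀ 1, wash, and withhold all phosphorus for four hours.
4. Adjust to OD₆₀₀ 0.5 and spot 5 µL of tenfold dilutions, with empty-vector, known-transporter and wild-type controls on every plate.
5. Incubate at 28°C for about three days with G3P and up to six without.
6. Code rescue on Pi alone as active, and a Pi-dependent advantage seen only with G3P as probably weakly active. Code the rest as undetected.
7. Check that weak candidates exceed the empty vector in growth and phosphorus per dry mass, using at least three biological replicates in liquid with 1 mM each of G3P and Pi.

Evidence for the supplement covers few proteins, and the dose is not optimized. Measure radiolabeled Pi uptake wherever an inferred loss hinges on one protein.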